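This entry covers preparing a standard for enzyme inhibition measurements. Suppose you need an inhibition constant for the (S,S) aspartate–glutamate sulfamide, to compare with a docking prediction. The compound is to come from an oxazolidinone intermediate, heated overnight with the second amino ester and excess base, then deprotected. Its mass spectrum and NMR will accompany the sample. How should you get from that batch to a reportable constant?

The oxazolidinone route can deliver this sulfamide as mixed diastereomers, so your constant could describe two compounds.

1. Spike a sample with a reference made from (R)-glutamate and examine it by HPLC or NMR. Mass cannot distinguish the isomers, and extra signals may be epimer.
2. If it is mixed despite enantiopure esters, first try the complete sulfamoyl chloride route: base-free activation, brief mild coupling and room-temperature hydrolysis. Remeasure, because routine NMR can miss a little epimer.
3. Run the inhibition assay once a resolving method finds only one diastereomer.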